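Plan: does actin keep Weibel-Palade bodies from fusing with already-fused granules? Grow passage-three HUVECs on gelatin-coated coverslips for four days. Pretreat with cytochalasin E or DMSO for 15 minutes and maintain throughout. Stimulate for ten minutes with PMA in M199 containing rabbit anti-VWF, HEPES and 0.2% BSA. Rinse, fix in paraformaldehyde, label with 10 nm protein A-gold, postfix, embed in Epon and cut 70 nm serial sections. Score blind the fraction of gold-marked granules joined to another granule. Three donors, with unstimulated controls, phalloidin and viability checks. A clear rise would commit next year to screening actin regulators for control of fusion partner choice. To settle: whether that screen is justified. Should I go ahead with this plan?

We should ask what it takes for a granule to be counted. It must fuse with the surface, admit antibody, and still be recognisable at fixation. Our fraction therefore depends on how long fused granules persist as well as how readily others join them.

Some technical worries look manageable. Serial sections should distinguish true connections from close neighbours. The antibody is harder to set aside, because it is present while the granules are discharging. Could it change what we count? It can cross-link VWF at the pore and trap the cargo. Cytochalasin also hinders release, by disabling the actomyosin coat that squeezes VWF out. Control cells may overcome the antibody while treated cells cannot, leaving plugged granules that other granules could join.

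Identical labelling therefore does not guarantee an identical artefact. A rise might require both insults, and neither our DMSO arm nor the viability checks would tell us so.

We should stimulate both arms without anti-VWF, then add antibody and gold after fixation without permeabilising. Only a rise under those conditions should count towards the screen, and even that could reflect impaired emptying. If the joined fraction is unchanged, we should not commit the year.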